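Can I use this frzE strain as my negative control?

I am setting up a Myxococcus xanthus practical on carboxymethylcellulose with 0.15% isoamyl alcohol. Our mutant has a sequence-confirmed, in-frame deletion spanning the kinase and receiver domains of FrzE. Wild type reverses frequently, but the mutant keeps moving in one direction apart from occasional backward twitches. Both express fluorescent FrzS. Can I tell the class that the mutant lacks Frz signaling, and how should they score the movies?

Yes, that interpretation is right. Rare reversals need a second look when a strain loses the inhibitory receiver function but keeps a working kinase, because strong stimulation can then stop switching, probably through excess signal. Your deletion removes the kinase too, so there is no FrzE activity to become excessive. You have an ordinary null, and one dose that makes wild type reverse frequently suits your comparison.

Have the class proceed as follows.

1. Prepare both strains at the same growth stage and density, with the same surface and alcohol concentration. Matching the conditions keeps handling differences out of the comparison.

2. Take a frame about every 15 seconds, and follow each cell for at least 10 minutes. Choose isolated, moving cells, since collisions complicate scoring and a stationary cell says little about reversal control.

3. Score a reversal only when the cell changes direction and the bright FrzS cluster switches to the new leading pole. This is where care matters most in your practical. Pilus-driven cells make stick-slip movements, which probably explain the twitches, and counting them would give your negative control a falsely high rate.

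4. Add up verified reversals for each strain and divide by its total tracked time. Include moving cells that never reverse, because leaving them out inflates the frequency. If time is in minutes, multiply by 60 to get reversals per cell per hour.

5. Plot the two strains side by side, showing independent cultures separately so that students can see the variation. If possible, conceal the strain names until scoring is finished.

Expect frequent events in wild type and very few in the deletion. The students can treat the mutant's rate as the baseline without FrzE signaling and conclude that FrzE is needed for frequent reversals under these conditions.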